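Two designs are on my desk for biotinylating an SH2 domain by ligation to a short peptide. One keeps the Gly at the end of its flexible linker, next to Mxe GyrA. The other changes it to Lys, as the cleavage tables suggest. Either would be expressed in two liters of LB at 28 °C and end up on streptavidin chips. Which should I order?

The mutation buys reactivity, but I can't switch that reactivity off while the material is being made. Speeding a wanted reaction often speeds a competing one through the same intermediate, and the competitor gets a head start.

In this case, hydrolysis has the whole induction to work before I add any thiol. Lys, like Arg and Gln, can forfeit 40–50% that way, so my supposed improvement could leave less domain to biotinylate.

I'll order the Gly version. Its losses in the cell can be under a tenth, with much better recovery than the tables imply. Because other groups have had mixed outcomes, I'll hold Lys in reserve and verify with six hours of expression at 25 °C, looking for free intein on a thiol-free gel. Then I'll give the loaded chitin at least 12 hours at room temperature in 200 mM MESNA, pH 7.4, and examine both eluate and beads.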